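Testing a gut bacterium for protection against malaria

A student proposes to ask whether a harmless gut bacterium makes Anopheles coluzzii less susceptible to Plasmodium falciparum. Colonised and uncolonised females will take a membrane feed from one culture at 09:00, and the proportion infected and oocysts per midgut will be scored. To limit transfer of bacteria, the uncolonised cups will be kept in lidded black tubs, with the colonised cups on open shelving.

The tubs introduce a second difference between the groups. A. coluzzii that spend the periods before, during and after a P. falciparum feed in dark enclosures have a higher infection rate and more oocysts than those under standard lighting. A common feeding time does not remove the effect, which occurs without a detectable difference in meal size. Enclosing only the controls confounds the experiment and could make an ineffective bacterium appear protective.

The student can keep the groups apart in separate tubs of the same kind. Lighting and covers must match at all three stages, and every shelf used should carry both groups. Ordinary lighting is acceptable provided the controls are infected well enough to reveal a reduction.

The effect is known from afternoon feeds with one colony and one parasite strain. Morning feeds should not be presumed exempt. To check, split an untreated cohort between dark enclosure and normal light, feed both at 09:00 from the same culture, and compare infection rates and counts within each of several feeds. The bacterial experiment itself should go ahead with identical housing.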